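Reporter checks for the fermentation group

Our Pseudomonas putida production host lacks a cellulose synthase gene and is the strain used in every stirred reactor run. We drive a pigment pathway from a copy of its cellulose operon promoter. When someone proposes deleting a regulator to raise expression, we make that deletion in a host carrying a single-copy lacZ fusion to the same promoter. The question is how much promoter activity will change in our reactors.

Compare the host directly with its regulator mutant. A polysaccharide deletion can mislead when the strain stands in for matrix-producing bacteria, because the regulator's effect may differ between backgrounds. Here the cellulose-deficient host is itself the subject, so any such interaction belongs in the answer.

1. Confirm both genotypes, so that a difference can be attributed to the regulator.
2. Grow independent cultures of each at reactor temperature and aeration in production medium, since regulation can depend on conditions.
3. Mix each sample and read OD600 from the suspension you will assay, so that biomass and activity refer to the same cells.
4. Calculate Miller units as 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600). The OD550 term corrects for scattering by debris.
5. Report mutant divided by host, with a confidence interval and the absolute difference, because a large ratio can describe a tiny gain.
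6. Label the result with the host and conditions to which it applies. Restoring cellulose synthesis is unnecessary for this decision.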